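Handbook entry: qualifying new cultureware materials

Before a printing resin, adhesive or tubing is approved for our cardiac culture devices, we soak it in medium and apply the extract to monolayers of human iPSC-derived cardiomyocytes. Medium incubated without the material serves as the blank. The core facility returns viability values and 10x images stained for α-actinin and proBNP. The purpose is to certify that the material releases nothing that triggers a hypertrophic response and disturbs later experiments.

1. **Run NPPA and NPPB qPCR on every extract before approval.** These cells can raise either transcript two- to fivefold with no detectable change in shape or proBNP staining. Approving on normal images could admit a material that shifts the baseline of every later experiment.

2. **Expose cells aged 30 days or more to nontoxic, serum-free extract for 24 hours.** Serum and cell injury both complicate interpretation. Verify RNA recovery first if the wells are small.

3. **Include the blank, 100 nM endothelin-1 and 10 nM bryostatin-1, with matched solvent.** Endothelin-1 is strong enough to pass an insensitive assay. Bryostatin-1 tests whether a modest response would be seen.

4. **Quantify each gene separately.** A weak stimulus may move just one. Take ΔCq as target Cq minus the average of the ACTB and 18S Cq values, and fold change as 2^−(ΔCq extract − ΔCq blank).

5. **Repeat in four or five differentiations where possible.** Wells from one batch are not independent, so average them and calculate confidence limits across batches.

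6. **Approve only when both controls respond and both genes' upper limits are under the cutoff.** A noisy, nonsignificant result does not show that a material is inert, so repeat unclear cases. Derive the cutoff from variation among blanks, treating 1.5-fold as provisional.

7. **File images as supporting records.** Read perinuclear proBNP at 24 hours, adding brefeldin A for the last three to block secretion. Read cytoskeletal intensity and area at 48 hours. Do not reject a run for lack of growth, since endothelin-1 can give brighter fibers covering less area in cells of unchanged size.

8. **State the limits on the certificate.** Elevated transcripts show hypertrophy-associated signaling, which need not mean larger cells. This procedure rests on limited experience with defined compounds, so pilot it with our line and extracts. Images may clear a material only once they consistently pick out bryostatin-1.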